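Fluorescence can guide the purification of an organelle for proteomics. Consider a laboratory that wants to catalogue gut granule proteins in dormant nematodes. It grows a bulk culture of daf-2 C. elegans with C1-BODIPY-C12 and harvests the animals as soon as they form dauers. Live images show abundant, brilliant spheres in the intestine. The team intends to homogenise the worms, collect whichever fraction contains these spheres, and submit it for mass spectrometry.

Identify the fluorescent spheres at the harvest stage before using them to guide purification. Raise daf-2 and daf-2; glo-4 larvae in parallel at 25°C, with equal dye from L1, and image both about 48 hours later under the same conditions. Because glo-4 animals lack gut granules, an unchanged pattern means that granules supply little of the signal. Loss of the spheres suggests that they were granules.

Persistence is the expected outcome. The dye's reputation as a gut granule label comes from late non-dauer larvae, but in freshly formed daf-2 dauers its brightest targets are predominantly lipid droplets. Following the fluorescence would probably yield a droplet proteome filed under the wrong name.

Ultracentrifugation provides supporting evidence, since labelled droplets should rise into the floating, triglyceride-rich layer. If the spheres both persist in the mutant and float, the team needs a separate marker to track gut granules.

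This assignment rests on limited evidence and gives no figure for purity. Repeat the mutant comparison if the material comes from older dauers or from starved or pheromone-treated cultures.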